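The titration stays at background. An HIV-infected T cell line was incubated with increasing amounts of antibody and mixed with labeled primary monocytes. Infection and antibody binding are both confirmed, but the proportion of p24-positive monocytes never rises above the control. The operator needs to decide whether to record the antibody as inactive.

**Suspect the target first.** Lines borrowed from cytotoxicity work, particularly CEM-NKr, may yield no detectable engulfment however well they are coated. Killing requires contact alone, but ingestion requires wrapping around the cell, and CEM cells are probably too big.

**Replace the line.** Make infected primary CD4+ T cells your default, as they are smaller than monocytes. A preparation with 10–40% p24-positive viable cells is adequate. Preincubate 30,000 with antibody at 0.05–1 µg/mL for 30 minutes at 37°C, then add 90,000 labeled monocytes. Gate p24 against the no-antibody well, and subtract the irrelevant-antibody percentage of positive monocytes from the test percentage. Confirm that positives have no surface CD3 from adhering targets.

**If the curve stays flat, check timing and receptors.** Allow three hours, since uptake may be invisible before two. For IgA, verify CD89 on the effectors.

**Verify the diagnosis.** Not every laboratory sees this problem, and size has not been isolated as its cause. Test your line and primary cells in parallel before accepting any negative obtained with the line.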